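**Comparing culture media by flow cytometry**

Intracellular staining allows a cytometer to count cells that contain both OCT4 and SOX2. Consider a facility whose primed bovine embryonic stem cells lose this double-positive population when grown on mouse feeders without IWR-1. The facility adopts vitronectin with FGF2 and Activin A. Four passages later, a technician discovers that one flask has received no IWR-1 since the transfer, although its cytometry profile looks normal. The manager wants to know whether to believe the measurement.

The profile is plausible. Rejecting it assumes that a requirement found on feeders holds everywhere. IWR-1 restrains WNT signaling, and the fibroblasts are the probable, though unproven, source of that signal. Without them, there may be too little WNT to disturb the cells.

A single accidental withdrawal needs confirmation, particularly as laboratories disagree on this outcome. Divide at least two adapted lines among vehicle, 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, and both compounds. Include a feeder culture without IWR-1 as a control for marker loss. After four to five passages, compare cell yields and double-positive fractions with consistent gates. Exclude mouse cells, which would otherwise inflate the negative population.

On vitronectin, only the activator alone should deplete the double-positive population. That loss shows that the cells respond to WNT and the assay detects it, while protection by IWR-1 shows that the inhibitor is active. If vehicle cultures also decline, keep IWR-1 and look for surviving feeders or endogenous WNT. Cytometry cannot establish karyotype, differentiation capacity or long-term stability, so verify these before omitting it permanently.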